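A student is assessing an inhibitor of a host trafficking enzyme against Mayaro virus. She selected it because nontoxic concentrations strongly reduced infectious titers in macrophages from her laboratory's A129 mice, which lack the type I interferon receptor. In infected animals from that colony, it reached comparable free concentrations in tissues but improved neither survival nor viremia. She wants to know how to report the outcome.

A knockout animal cannot reveal a drug effect that requires the pathway it has lost.

**1. When does that make a negative antiviral result doubtful?**

It matters when a host-directed drug might need interferon and has shown activity only in cells that can respond to it. The remedy is to compare inhibition in primary cells from deficient and wild-type mice before judging the drug.

**2. Does that doubt apply to this inhibitor?**

It does not, because the inhibitor already works in A129 macrophages. Those cells lack the same receptor as the animals, so the antiviral effect does not require it. Adding wild-type cells would not change that conclusion.

**3. How should she analyze and report the experiment?**

She should proceed normally, comparing survival by log-rank test and estimating the difference in log10 viremia. She should give confidence intervals for the effects alongside the exposure data. If those intervals exclude a worthwhile benefit, she should report that the regimen failed in vivo despite cellular activity, and set it aside.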